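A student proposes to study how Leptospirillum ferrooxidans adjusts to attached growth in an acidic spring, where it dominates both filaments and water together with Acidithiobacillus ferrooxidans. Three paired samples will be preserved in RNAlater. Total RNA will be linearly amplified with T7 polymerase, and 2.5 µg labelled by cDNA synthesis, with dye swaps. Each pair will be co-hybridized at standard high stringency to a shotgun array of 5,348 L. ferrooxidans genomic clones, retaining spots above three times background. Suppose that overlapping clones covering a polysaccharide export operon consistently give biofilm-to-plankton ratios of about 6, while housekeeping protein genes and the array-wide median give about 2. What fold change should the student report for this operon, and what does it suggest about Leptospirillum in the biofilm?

I first need to explain why the typical spot gives a ratio of 2. Equal masses of amplified community RNA are labelled, but they needn't contain equal amounts of Leptospirillum RNA. If its share is twice as large in the biofilm, all its genes will double in signal without any specific regulation. The housekeeping genes and array-wide median agree on that baseline, so I should divide it out.

Could Acidithiobacillus transcripts be supplying the operon's extra signal? The organisms belong to different phyla, and high-stringency hybridization to long probes generally requires roughly 80 to 85% identity or more. Their polysaccharide export genes are unlikely to be that similar. Ribosomal RNA clones or recently transferred sequences could cross-react, but here foreign transcripts would have to supply about two thirds of the biofilm signal consistently across overlapping clones. Nothing given suggests that.

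I also consider amplification and labelling bias. Sequence-dependent T7 bias should largely cancel when the same transcript is compared between identically processed samples, and the dye swaps address dye effects.

I would report about threefold higher relative expression in the biofilm, from 6 divided by 2. This suggests that attached Leptospirillum devotes more of its transcription to polysaccharide export, consistent with making biofilm matrix, although polysaccharide production itself wasn't measured. The general twofold offset most likely reflects a larger Leptospirillum share of the biofilm RNA, through greater abundance or activity, and should not be counted as induction of this operon.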